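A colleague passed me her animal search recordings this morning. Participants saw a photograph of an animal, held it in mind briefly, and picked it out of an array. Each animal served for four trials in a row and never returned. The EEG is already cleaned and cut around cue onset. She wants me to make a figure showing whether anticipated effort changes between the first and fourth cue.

Since these are photographs, I can't assume a late positive component. That window may contain a negative slow wave, which moves upward as it fades and would masquerade as mounting effort.

I'll first collapse the four cues, using averaged mastoids, and examine Fz, Cz, Pz and the 475–700 ms topography. Given a frontocentral negativity, my figure will show signed Cz means, captioned so that higher means smaller. The N2 (200–250 ms) and N400 (350–450 ms) get their own panels. The link to effort is unproven, so I'll plot response times alongside.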